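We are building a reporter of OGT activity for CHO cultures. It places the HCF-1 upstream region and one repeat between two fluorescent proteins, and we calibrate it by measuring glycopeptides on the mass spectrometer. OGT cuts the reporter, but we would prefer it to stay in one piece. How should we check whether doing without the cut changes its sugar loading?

Keep it intact by stopping OGT from docking on the repeat. Make one version with alanines replacing threonines 17, 19, 21 and 22, and another lacking the repeat. Avoid relying on a glutamate 10 substitution, which leaves a tighter binding site that probably sequesters OGT and can depress your readout. After confirming that both versions resist cutting, express each upstream glycoform as a share of that peptide's total signal. Agreement with the original reporter's cut and uncut forms suggests the cut is dispensable. Evidence comes from a few overexpressed fragments, so replicate this in your fusion.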